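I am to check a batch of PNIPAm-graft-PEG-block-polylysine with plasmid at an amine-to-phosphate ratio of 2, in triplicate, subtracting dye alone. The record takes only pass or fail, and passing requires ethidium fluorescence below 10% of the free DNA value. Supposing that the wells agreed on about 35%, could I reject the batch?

This is an indirect readout that the additive itself could shift, giving a change that I might assign to the wrong process. Sugar can similarly reduce soil-derived carbon dioxide, possibly without slowing decomposition. These copolymers can dim ethidium by about 25% without DNA, so quoting an accurate percentage would take concentration-matched polymer blanks.

But to mislead me, quenching would have to carry the result across the limit. It makes me subtract too much background, which flatters the batch. Correction could only move 35% upward, further from passing.

The ordinary blank is enough for that decision. I would record a failure and run no additional wells.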